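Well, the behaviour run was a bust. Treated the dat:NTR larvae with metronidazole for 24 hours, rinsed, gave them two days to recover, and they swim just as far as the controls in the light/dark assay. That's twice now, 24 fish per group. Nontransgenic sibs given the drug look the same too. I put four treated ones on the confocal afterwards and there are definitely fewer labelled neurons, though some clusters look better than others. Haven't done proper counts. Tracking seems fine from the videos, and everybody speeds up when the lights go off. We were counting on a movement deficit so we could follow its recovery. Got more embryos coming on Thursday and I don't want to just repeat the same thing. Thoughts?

My best bet is that too many of the relevant neurons survive, given the uneven loss between clusters. They could also be replaced during your two-day wait, especially if you treat while the clusters are still growing, since immature cells that switch on dat after washout escape the drug. Failing that, total distance may miss the deficit, since larvae can lose plenty of dopamine neurons and still respond to darkness.

Before Thursday, reanalyse your videos for bout frequency and time spent immobile, separating light from dark. Count the clusters in your four stacks against matched controls too, especially the posterior tuberculum, which projects to the spinal cord.

I'd use the new embryos for an ablation pilot. Pick the brightest larvae and compare your current treatment with 48 hours of 5 to 10 mM metronidazole or about 2 mM ronidazole, refreshed daily, protected from light and ending at the same age. Keep vehicle and drug-treated nontransgenic controls. Track swimming about six hours after washout and again at 48 hours, fixing six to eight per group each time for counts with tyrosine hydroxylase staining.

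Many survivors at both points means you need better killing, possibly with NTR 2.0. Early loss followed by a rebound means you should test sooner. In that case, starting a couple of days later may also help, ideally once EdU labelling in untreated siblings shows fewer neurons being added. If loss is substantial and swimming stays normal, try a longer recording of spontaneous movement in steady light, and fall back on cell counts as your measure of recovery.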